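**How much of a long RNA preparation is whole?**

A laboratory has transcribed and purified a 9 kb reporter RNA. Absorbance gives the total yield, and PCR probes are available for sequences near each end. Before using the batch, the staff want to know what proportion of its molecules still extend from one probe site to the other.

Partition the RNA itself and run one-step RT-ddPCR, which can nearly match electrophoresis here. Making cDNA first with hexamers or oligo(dT) may hide half the intact molecules or more.

Calculate λ = −ln(negative fraction) for each probe, and λ(any) from droplets negative for both. Linked copies per droplet equal λ(5′) + λ(3′) − λ(any). Divide by λ(3′) for the intact share of molecules bearing that end.

Overlapping cellular transcripts under about 3 kb instead suit bulk SuperScript IV copying from one gene-specific 3′ primer. Both workflows can mimic fragmentation, and laboratories differ inexplicably, so validate yours on RNA of known integrity.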